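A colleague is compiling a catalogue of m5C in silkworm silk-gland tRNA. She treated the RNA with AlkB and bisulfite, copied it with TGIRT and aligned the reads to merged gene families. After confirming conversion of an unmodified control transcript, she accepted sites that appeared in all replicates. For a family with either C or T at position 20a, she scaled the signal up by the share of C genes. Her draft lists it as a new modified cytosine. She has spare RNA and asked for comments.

Withhold the 20a entry and remove the scaling until the T genes have been examined separately. The calculation assumes that their transcripts always read as T. However, 20a is a known location for acp3U, an AlkB-resistant uridine modification opposite which TGIRT often inserts G. The resulting C reads are credited to the family's cytosine, and scaling makes them look more convincing. The error would recur in every replicate and would be missing from an unmodified control.

She should use the spare RNA to make untreated and AlkB-only libraries alongside the bisulfite one. She should then list the base in each expressed family member, flagging every C/T mixture in the catalogue.

Next, she should classify reads by distinguishing bases away from the flagged site, because a misread U looks exactly like the C allele there. The AlkB-only counts give f, the C-encoding share of transcripts, which gene copy numbers cannot supply. They also give e, calculated as C/(C+T) within the U-encoding class. This rate depends on enzyme and conditions, so it must come from her own libraries. If the members are indistinguishable, families with only U at 20a can show whether the signature is present.

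Comparing the two unconverted libraries helps identify the cause. Mismatches at U that withstand AlkB favour acp3U, while those at C that vanish favour m3C. One family may have both.

The deciding test uses retention ≈ f·m + (1−f)·e, with m the conversion-resistant fraction of true cytosines. The entry stands only if retention is clearly greater than the second term, or remains in reads independently traced to C genes. She should also screen the catalogue for consecutive unconverted stem cytosines outside established sites, and for 5′ calls caused by trimming leading Ts.

If the entry fails, even "modified cytosine" is unsupported. She could write: "The 20a signal probably arises from miscopying of a modified uridine and was excluded." Mass spectrometry could test whether that uridine is acp3U.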